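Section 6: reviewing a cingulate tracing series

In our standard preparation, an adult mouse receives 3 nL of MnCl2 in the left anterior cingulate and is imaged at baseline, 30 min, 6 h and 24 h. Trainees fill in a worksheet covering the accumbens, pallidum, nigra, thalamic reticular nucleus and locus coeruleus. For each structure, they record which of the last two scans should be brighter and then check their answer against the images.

1. Set distance aside when filling in the worksheet. Transport at around 5 mm/h reaches even the brainstem hours before the 6 h scan, so ordering structures from front to back can reverse the answer.
2. Enter 6 h for the locus coeruleus and reticular nucleus. Their cortical supply dwindles overnight while clearance carries on.
3. Enter 24 h for the pallidum and nigra, which the manganese-rich striatum may go on feeding. Enter it for the ipsilateral accumbens too, since striatal tissue can keep gaining despite direct input.
4. Align and normalize the images, then measure mean intensity S in bilateral 0.3 mm regions. Use 100 × (S(t)/S(30 min) − 1) to discount initial diffusion.
5. Test the two times in a mixed model with a random effect for animal, because measurements repeat.
6. Check that the injection site dimmed, as step 2 assumes, and that fluid beside the locus coeruleus does not explain its signal.

Support for these answers is limited, so let your measurements overrule them. Late gain does not prove a synaptic relay.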